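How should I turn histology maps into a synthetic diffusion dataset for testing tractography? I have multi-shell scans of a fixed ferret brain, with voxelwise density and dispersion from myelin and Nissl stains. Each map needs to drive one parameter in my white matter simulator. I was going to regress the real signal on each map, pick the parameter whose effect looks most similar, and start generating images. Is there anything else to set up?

Get those assignments from one joint regression, or your simulator may remove axons wherever it ought to fan them out. High dispersion commonly accompanies low myelin density. Since both reduce anisotropy, the match hinges on a small spherical mean shift, which a dispersion-only fit takes over from density. Expect that fit to select extra-axonal fraction decisively.

Put all four centred maps and an intercept into the design matrix, with per-shell l=0 and l=2 measures as outcomes. For each map, Δy is its coefficient vector times its 0.1th to 99.9th percentile range, and C is the bootstrap covariance. Perturb around 20,000 plausible simulator settings, keeping fractions summing to one, to learn each candidate's derivative mean μ and covariance Σ at your baseline. Compare candidates using Δy ~ N(aμ, a²Σ + C), integrating over positive and negative a.

This is not widely validated, so plot each winner against the data before wiring it in. Your dispersion effect should barely touch the shell means. Leave any map without a good match unassigned.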